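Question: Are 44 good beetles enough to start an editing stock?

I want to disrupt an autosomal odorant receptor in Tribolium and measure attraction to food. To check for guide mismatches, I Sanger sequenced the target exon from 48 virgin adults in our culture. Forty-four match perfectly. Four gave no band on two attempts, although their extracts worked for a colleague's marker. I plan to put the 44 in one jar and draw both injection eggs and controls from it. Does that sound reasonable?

Best answer: Those four extracts amplify another locus but repeatedly fail at yours, so their blank lanes may be a genotype. A deletion covering a primer site gives no product in homozygotes, while heterozygotes give perfect sequence from their remaining copy.

If all four are homozygotes and mating is random, the allele frequency is q = √(4/48), or about 0.29. Carriers occur at 2q(1−q), roughly 40% of the culture. Your jar would keep producing mutant "controls", which could shrink the apparent effect on attraction.

Keep the beetles apart for now. Retest the four at the target and neighboring exons alongside an unlinked control. If the failure persists, map the missing region with more amplicons and sequence cDNA across it.

Above all, show that every founder has two intact copies. Run qPCR or digital PCR for the target against a single-copy autosomal reference, validating the assay on known genotypes. Keep beetles with normal sequence and a ratio near 1, and exclude those near 0.5. Breed single pairs and recheck their offspring before anything shares a jar.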